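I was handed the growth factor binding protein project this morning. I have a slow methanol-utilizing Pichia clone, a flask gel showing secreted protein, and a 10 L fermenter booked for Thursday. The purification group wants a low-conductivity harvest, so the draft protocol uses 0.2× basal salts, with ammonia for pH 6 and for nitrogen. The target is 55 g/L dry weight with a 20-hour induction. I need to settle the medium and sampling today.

My first instinct is to leave nitrogen to the ammonia pump. But the pump only sees pH, and the starting ammonium depends on how much acid gets neutralized. Taking 1.1 × 78 mM phosphoric acid minus 14 mM KOH, I get around 70 mM. That covers about 12 g/L of cells, far below my target.

Could I watch and correct as I go? Proteolysis in this medium can arrive without warning and take everything, so the next day's gel might be blank. I will therefore weigh in 5 g/L ammonium chloride before pH adjustment and inoculation.

That costs roughly 12 mS/cm at the start. I will tell purification to plan on dilution or diafiltration, and I won't trim the dose until a comparison run shows the protein survives.

The evidence is thin, and protease release from starving cells is only a likely story. To check, I will measure ammonium and freeze supernatant every few hours once the glycerol feed begins, topping up early if ammonium is running out. Reducing gels will show me when intact protein peaks.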